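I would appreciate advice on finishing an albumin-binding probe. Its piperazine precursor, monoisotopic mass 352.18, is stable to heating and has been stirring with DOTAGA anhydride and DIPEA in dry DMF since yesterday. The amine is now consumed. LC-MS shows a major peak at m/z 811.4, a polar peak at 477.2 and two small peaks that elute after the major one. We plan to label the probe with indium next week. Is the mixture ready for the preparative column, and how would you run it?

Yes, you can quench it and purify as usual. Late peaks deserve a pause after a coupling with unprotected DOTA-p-nitrophenyl ester, because they may be nitrophenyl-bearing conjugate that 3 hours at 70 °C will turn into product. You used an anhydride, and nothing in your coupling supplies nitrophenyl groups, so that treatment does not apply.

The anhydride adds 458.20, which makes 811.4 your protonated conjugate. The ion at 477.2 fits hydrolysed reagent.

Add a little water and stir at room temperature to destroy any remaining anhydride. Evaporate the solvent, redissolve the residue in water/acetonitrile with 0.1% TFA, and filter it. Use an analytical C18 run to choose a gradient that resolves the two small peaks, then scale that gradient to the preparative column. The free chelator should come off near the solvent front.

Check each product fraction by LC-MS, and freeze-dry those that are at least 95% pure and free of metal complexes. Use metal-free tubes and water, since stray metals will compete with indium during labelling.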